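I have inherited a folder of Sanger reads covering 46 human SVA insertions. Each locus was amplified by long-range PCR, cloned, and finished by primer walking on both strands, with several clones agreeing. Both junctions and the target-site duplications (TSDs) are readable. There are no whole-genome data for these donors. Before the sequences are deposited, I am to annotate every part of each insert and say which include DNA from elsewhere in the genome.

I should keep every extra 3′ segment, however small, and compare the small ones directly with possible parents and their flanks. Transductions go down to roughly 9 bp, frequently just the parent's TSD, whichever instrument reads them. Requiring 30 bp and one genomic hit would miss those, along with longer segments that siblings have carried into the reference.

Extraction comes first. Using only clones with clean traces through the tail, I will align to the subfamily consensus and take the non-SVA, non-poly(A) bases ahead of the downstream TSD. Scattered single changes in a tail don't qualify. I need no internal tail or second polyadenylation signal, and repeat masking stays off.

For the small segments, subfamily and shared variants will narrow down parents among public assemblies and our clones. After aligning the complete insert to each candidate with flanks, I will annotate a transduction where the extra bases continue straight on from the parent's tail, starting with its TSD. That duplication is separate from the pair bounding my insert. Without donor genomes I may lack the parent, so a failure to match means unresolved.

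Larger segments go into a genome search, in pieces if composite, with each insert counted once. I will open every strong hit. A poly(A) tail after it, or one TSD pair surrounding both it and an SVA, suggests another transduced copy. I want the locus without those signs, normally shared with chimpanzee. I will then check upstream for a source, in the references and our set, whose TSD lies within my segment. A convincing origin stands without one.

Inserts sharing a segment should agree on origin, so I will compare them as groups.

I have no measured error rate for short matches. N/4^k estimates chance hits for k bases against N parents, but runs low for A-rich sequence. I will try unrelated SVA flanks to choose a credible length, then give the proportion with short calls included and excluded.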